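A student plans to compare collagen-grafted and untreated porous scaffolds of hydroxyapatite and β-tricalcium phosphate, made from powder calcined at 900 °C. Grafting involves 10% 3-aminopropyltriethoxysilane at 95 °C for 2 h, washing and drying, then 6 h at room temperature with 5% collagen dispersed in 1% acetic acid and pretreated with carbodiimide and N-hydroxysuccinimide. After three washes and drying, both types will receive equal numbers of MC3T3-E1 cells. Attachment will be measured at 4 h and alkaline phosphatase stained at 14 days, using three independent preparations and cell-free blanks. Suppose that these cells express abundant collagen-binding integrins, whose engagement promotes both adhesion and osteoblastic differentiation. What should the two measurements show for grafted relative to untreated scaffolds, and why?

I start with the intended effect: collagen gives these cells integrin ligands immediately, whereas bare ceramic depends on adsorbed serum proteins. What else does the treatment do? Hot silane leaves amines and perhaps some siloxane, which can alter adhesion but should lie largely beneath the collagen. Carbodiimide crosslinks collagen and consumes some carboxylates that integrins recognise, although ordinary dosing should leave useful sites. Its soluble residues should mostly hydrolyse and wash out.

The acetic acid concerns me more, because this support is acid-soluble. A 1% solution is about 0.17 M, with a pH near 3 before buffering. Over six hours it will etch the mineral, especially β-tricalcium phosphate, and may redeposit some as brushite. I roughly estimate a capacity of several milligrams of mineral per millilitre. Dissolution raises the pH and limits itself, while viscous collagen slows exchange. To reverse the outcome, etching would have to shed the coating or leave enough acidic mineral to disturb the medium. That is possible with a fragile scaffold in a large bath, but surface roughening beneath retained collagen seems likelier.

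I also wonder whether 5% collagen could block pores. Narrow openings may close, but cells would still attach to the outer collagen, so I would expect mainly a change in their distribution.

I therefore expect more attached cells at 4 h and stronger alkaline phosphatase staining at 14 days on grafted scaffolds, consistent with integrin-driven adhesion and differentiation. Stronger staining could partly reflect more cells, so I would normalise activity to DNA in parallel samples. Before crediting collagen alone, I would include a scaffold given the silane, acid and coupling reagents without collagen, and check its mass loss and mineral phases, since the untreated control has not been etched.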